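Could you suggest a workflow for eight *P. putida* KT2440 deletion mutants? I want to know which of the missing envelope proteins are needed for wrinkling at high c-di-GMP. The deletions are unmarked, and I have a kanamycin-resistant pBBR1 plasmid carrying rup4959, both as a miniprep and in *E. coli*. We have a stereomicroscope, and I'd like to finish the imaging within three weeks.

Your interesting result is the absence of a trait that an added gene has to produce. In any such design, damage to the added gene looks just like a discovery, and antibiotic selection won't tell them apart. A mutant that received a defective cyclase would grow well and remain smooth, and you would credit an irrelevant envelope protein with a role in wrinkling.

For this plasmid, the route of entry appears to matter. Rearrangements have been reported with electroporation and not with conjugation, though only qualitatively and without an explanation. Keep the miniprep as your reference and use triparental mating.

Combine 0.75 mL each of overnight recipient, donor and pRK600 helper cultures. Wash, resuspend in 50 µL LB and spot onto a 0.45 µm filter on nonselective LB agar. After a night at 30°C, resuspend in 10 mL M9 and plate dilutions on LB with 100 µg/mL nitrofurantoin and 25 µg/mL kanamycin. Include wild-type and empty-vector matings. Streak at least 50 exconjugants per strain and record the proportion of each morphology at 48 hours.

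For any smooth mutant, verify the recovered plasmid by digestion or sequencing, cure the strain, repeat the mating and score 50 more. If it is still smooth, complement the deletion before naming that protein as necessary.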